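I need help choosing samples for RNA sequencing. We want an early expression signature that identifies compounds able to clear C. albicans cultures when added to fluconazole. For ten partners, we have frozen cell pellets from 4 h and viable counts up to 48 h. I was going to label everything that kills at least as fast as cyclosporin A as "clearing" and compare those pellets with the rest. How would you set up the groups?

Leave the pellets frozen until you have checked the labels. Cyclosporin A with fluconazole can produce a sharp early drop followed by regrowth on the third day. Your "clearing" group could thus mix temporary and lasting killers, and the signature would describe speed alone.

1. Repeat the cultures in replicate from 10⁵ CFU/ml, with untreated and single-drug controls. Add fluconazole plus brefeldin A as a benchmark for durable killing.
2. Count washed cells on drug-free agar daily through 72 h, even after a blank plate. Plate 100 µl undiluted alongside a wide dilution series.
3. Subtract the final log₁₀ count from the starting one. Label a partner "clearing" if it achieves at least three logs and has not risen from its minimum beyond replicate noise.
4. Put partners that fall and recover in their own group, and compare them with the clearing group. That contrast addresses durability most directly.

Regrowth has been described under few conditions, so classify cyclosporin by your own counts too. Remember that "clearing" here does not establish sterility.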